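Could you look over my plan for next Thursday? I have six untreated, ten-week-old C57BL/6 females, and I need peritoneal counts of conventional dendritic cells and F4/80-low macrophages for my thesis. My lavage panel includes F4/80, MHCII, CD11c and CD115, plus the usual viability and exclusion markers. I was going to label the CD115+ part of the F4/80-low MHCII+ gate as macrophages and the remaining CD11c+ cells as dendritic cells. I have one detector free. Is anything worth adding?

Give that detector to RELMα, stained after fixation and permeabilization. Your macrophage gate currently includes CD115+ CD11c+ cells, some of which appear to be dendritic cells. Spending the channel on CD64 or CD206 would leave them unresolved. On Thursday, set a RELMα cutoff with a fluorescence-minus-one tube, then examine each female's double-positive cells. Leave those above the cutoff with the macrophages, and transfer those below it to your dendritic cell total. In the thesis, call that identity inferred, since the evidence is limited. Testing Flt3L dependence would strengthen it.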